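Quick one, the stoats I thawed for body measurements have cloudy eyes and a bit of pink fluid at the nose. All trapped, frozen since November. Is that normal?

Yes, both are normal in thawed carcasses. The corneas and lenses cloud after death and with freezing, and ice crystals rupture blood cells, so pink fluid seeps from the nose as the animal thaws. Neither will affect your length measurements, so go ahead.

Let them thaw fully, ideally overnight in their bags at about 4 degrees Celsius, because a partly frozen stoat won't lie straight and will measure short. Blot the nose and any wet fur before weighing, then lay each on its back, straight but not stretched, for head and body length. Take the tail without its terminal hairs and the hind foot without claws, unless your dataset follows another convention.

Months in a freezer can take off a little weight and shrink the ears and feet slightly, so record them as frozen and thawed, especially if you'll compare them with fresh animals. If a trap has crushed the skull or spine, flag the affected measurement and rely on the hind foot for size.

Wear gloves as usual, and take out only as many as you can finish in one session. If you might want DNA later, put an ear snip in 95% ethanol now to save thawing them again.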